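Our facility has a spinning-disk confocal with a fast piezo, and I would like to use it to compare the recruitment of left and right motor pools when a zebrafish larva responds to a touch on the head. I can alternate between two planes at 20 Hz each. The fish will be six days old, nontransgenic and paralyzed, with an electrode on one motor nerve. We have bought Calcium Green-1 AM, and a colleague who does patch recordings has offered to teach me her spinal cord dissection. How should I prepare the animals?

You can skip the cord dissection, because skinning gives the dye all the access it needs. Uptake seems to occur along motor axons within the muscle. Removing that muscle could sever them and expose interneurons to dye, and optical sectioning cannot tell you which class a bright cell belongs to.

1. Dissolve 50 µg of indicator in 20 µL of 1:4 Pluronic F-127:DMSO, then dilute fiftyfold with Ringer's.
2. In 0.02% tricaine, skin matching midbody areas on both flanks. Keep the muscle whole, since uneven damage could mimic a left-right difference.
3. Incubate for sixty minutes in darkness. Less may leave the cells dim.
4. Rinse well, apply 0.1 mM α-bungarotoxin, wash out the anesthetic and record.

Expect to see about four in five local motor neurons and very few sensory neurons. That expectation has slim support and comes from a substitute dye, Rhod-2 AM. Load it the same way into a motor neuron GFP line, and use your confocal to count both undyed GFP cells and dyed cells without GFP.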